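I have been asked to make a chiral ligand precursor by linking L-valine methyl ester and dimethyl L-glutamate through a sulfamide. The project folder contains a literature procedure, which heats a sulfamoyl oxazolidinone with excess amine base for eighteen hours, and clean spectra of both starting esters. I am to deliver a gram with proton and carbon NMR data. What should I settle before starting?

Diastereomers share a mass but usually give slightly different NMR shifts. If I see paired carbon signals, I should suspect inverted α-centres and integrate resolved methoxy protons, because up to about half the product could be the wrong diastereomer. Hot base is the likely, though unproven, cause, and this procedure supplies eighteen hours of it. I will instead heat one ester hydrochloride with sulfuryl chloride without base, combine the crude sulfamoyl chloride with its partner on ice, add triethylamine last, and allow 30 minutes at room temperature. I will still measure the crude ratio.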